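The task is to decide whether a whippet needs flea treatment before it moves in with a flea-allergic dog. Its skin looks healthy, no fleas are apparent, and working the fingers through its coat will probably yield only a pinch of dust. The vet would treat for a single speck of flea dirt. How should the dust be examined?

A quick negative from a paraffin slide could wrongly clear this whippet. Wet paper reads positive more often in such brushings, especially lightly contaminated ones.

Before mounting anything, scatter half on white blotting paper. At ×40, mark crusts and dark red commas or round particles. Add three drops of sterile water, allow ten minutes' drying and look for reddish halos. Discount those from bloody crusts, and treat unmarked ones as inconclusive. Splitting is not necessarily better than testing everything one way, but provided halos trace to dirt, first try pairing paper with microscopy of the other half and treat on either positive.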